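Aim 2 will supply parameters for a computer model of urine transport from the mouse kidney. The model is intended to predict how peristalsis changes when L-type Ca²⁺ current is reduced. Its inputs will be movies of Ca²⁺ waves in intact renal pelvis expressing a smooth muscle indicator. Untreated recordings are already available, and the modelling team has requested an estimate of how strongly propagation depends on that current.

No parameter will be derived from one blocker. At 1 µM, nicardipine could imply almost no dependence and isradipine total dependence, because Cav1.3 may resist the former and T-type channels may be inhibited by the latter.

We will compare four arms: nicardipine, isradipine, the T-type antagonist TTA-A2 and time-matched vehicle. Five tenfold concentrations, beginning at 1 nM, will each be applied for ten minutes before a five-minute acquisition. Pilot variance from three animals per arm will determine sample size.

The primary outcome will be each animal's mean propagation, defined as 100 × wave distance / the recording's longest distance, with incomplete waves included. Regional frequency, amplitude and wall motion will be secondary outcomes.

An L-type-dependent model will be favoured if both dihydropyridines suppress propagation at submicromolar levels. If nicardipine fails where isradipine succeeds, we will carry forward Cav1.3, T-type and combined models and report the range of their predictions. TTA-A2 responses will inform the T-type contribution only. Persistent waves will never set L-type dependence to zero. Subtype assignments will remain provisional until tested genetically.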